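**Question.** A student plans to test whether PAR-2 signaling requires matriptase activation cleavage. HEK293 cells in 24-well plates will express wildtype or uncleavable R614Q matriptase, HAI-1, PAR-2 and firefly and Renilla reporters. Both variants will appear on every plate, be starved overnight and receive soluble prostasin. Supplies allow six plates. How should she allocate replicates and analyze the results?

**Model answer.** Plate-to-plate variation will not confound the comparison, because every plate carries both variants.

However, the design replaces a membrane-bound participant with a detached one. Without their normal surroundings, proteins can lose the alignment or extra contacts that make them work together. Purified trimers of the scaffold gephyrin, for example, form no stable complex with a shortened partner, collybistin, until brain lipids are supplied.

Soluble prostasin similarly lacks its membrane. It stimulates wildtype while leaving R614Q at background, so replication would only strengthen the false conclusion that cleavage is required. R614Q signals about as well as wildtype with coexpressed, active prostasin, probably because that prostasin is anchored beside it.

She should spend the plates on six independent cotransfections, using 100 ng of full-length prostasin plasmid per well, constant HAI-1 and no added protein. Each plate should cross wildtype, R614Q, dead S805A and no matriptase with active prostasin, inactive S238A and empty vector, in duplicate. She should divide each firefly/Renilla ratio by the no-matriptase ratio for the same prostasin condition, then compare variants with transfection as the unit of replication.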